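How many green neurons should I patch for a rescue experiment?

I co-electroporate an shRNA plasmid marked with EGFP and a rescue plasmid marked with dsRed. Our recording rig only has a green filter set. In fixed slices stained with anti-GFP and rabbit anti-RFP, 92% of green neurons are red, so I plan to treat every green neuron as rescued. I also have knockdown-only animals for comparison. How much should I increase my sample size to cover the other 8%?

Put slices from your knockdown-only animals through the same double stain before calculating a sample size. They contain EGFP without dsRed, so they test whether your 92% is real. A rabbit anti-RFP can recognize EGFP as well, making neurons that lack the rescue plasmid appear to carry it. You might then mistake poor delivery for a failed rescue. Expecting high overlap from co-electroporation is no protection, since cross-reaction also produces it.

1. Include a dsRed-only sample, and keep fixation, every antibody and acquisition settings identical throughout.
2. Check dim and bright knockdown-only neurons for red. If you find it, leave out anti-RFP. That primary is implicated if the signal clears. Otherwise, look at secondary binding, channel leakage and tissue autofluorescence.
3. Swap out an offending antibody and test its replacement the same way, or count native dsRed in slices without anti-RFP, which may overlook dim cells. Comparing both signals in one slice requires a far-red secondary.
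4. Recount using a threshold at which knockdown-only neurons are red-negative and dsRed-only neurons remain positive.

For a provisional figure, call the fraction of knockdown-only neurons scored red c. True co-expression is p = (0.92 − c)/(1 − c), assuming similar EGFP brightness and complete detection of dsRed. If c were 0.8, p would be only 0.6. As c nears one, the estimate becomes unusable and you need new staining.

Now plan the recordings using the validated p. The average rescue effect among green neurons shrinks to about p times its full size, so the required sample grows by roughly 1/p², before allowing for extra variance. That means about a fifth more cells at 0.92, but nearly three times as many at 0.6.

Support for this artifact is thin and comes from culture, and plenty of anti-RFPs are clean. Your own control slices will settle it.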